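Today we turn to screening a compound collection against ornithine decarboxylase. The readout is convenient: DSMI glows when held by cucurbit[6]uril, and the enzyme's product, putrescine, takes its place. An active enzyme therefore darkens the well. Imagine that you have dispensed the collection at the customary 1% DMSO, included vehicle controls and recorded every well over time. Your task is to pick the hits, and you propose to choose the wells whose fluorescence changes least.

By that rule, almost everything would be a hit. DMSO occupies the same cavity as the dye, and although it binds feebly, 1% is about 140 mM. Estimate the surviving signal as 1/(1 + DMSO%/0.056), and you get a twentieth. Every well, controls included, has almost nowhere left to fall.

So design the screen to put at most about 0.005% DMSO in contact with the reporter. Treat that as a provisional ceiling, and check it by measuring the putrescine response across a DMSO series in your buffer.

Use water for the stocks wherever you can. Otherwise, let the enzyme work in one plate and dilute timed samples into the reporter in another. The dilution must be at least your DMSO percentage divided by the ceiling, which here is 200-fold. You dilute the product too, so confirm with matched standards that you can still measure it.

Finally, leave out the enzyme and verify that neither vehicle nor compound dims the reporter. A believable hit starts bright and stays bright while the uninhibited control fades.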